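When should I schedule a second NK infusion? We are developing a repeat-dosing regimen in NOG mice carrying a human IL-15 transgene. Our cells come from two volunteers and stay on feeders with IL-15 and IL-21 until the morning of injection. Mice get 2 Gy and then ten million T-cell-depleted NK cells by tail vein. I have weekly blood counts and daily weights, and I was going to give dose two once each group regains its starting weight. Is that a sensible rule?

That rule would tie your schedule to a side effect you may be able to avoid. NK cells lifted directly from expansion are still activated and can make irradiated IL-15 mice lose weight in a day or two. The severity differs by donor, so your groups could end up on different regimens. Removing T cells addresses later graft-versus-host disease and cannot be trusted to stop this.

The biggest change is to give the cultures a cytokine-free finish. Two days before injection, wash them and replate in plain culture medium with neither IL-15 nor IL-21. Treat both volunteers' cells identically, and expand a surplus in case the yield drops. Engraftment generally holds up. Your 2 Gy is probably too harsh as well, so try 0.9 Gy four days before the first infusion.

Not every lab sees the benefit, so test a single dose from each volunteer next to a radiation-only group, with daily weighing. Then choose the interval from the new blood curves, which typically peak in one to two weeks. Repeat dosing will need its own tolerability check.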